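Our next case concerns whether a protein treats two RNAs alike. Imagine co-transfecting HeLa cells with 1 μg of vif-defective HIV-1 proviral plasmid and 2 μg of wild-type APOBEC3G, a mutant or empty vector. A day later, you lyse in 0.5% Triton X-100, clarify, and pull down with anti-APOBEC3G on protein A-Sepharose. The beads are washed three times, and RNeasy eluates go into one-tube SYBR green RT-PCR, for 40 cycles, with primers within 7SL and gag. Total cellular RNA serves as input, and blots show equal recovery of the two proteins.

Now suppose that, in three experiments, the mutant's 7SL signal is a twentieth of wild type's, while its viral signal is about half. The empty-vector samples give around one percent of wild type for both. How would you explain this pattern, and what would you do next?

My first worry is that the gag primers also amplify proviral plasmid, and RNeasy alone doesn't remove all DNA. A constant DNA background could make a general binding defect look selective. But the empty-vector cells received the same provirus and give only one percent of wild type, against the mutant's fifty.

What that control can't see is DNA brought down by APOBEC3G itself. Such DNA would have to supply most of the mutant's gag signal. I find that unlikely, because APOBEC3G strongly prefers single-stranded nucleic acids, clarification removes nuclei, and the column further depletes DNA.

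I also wonder whether Gag or another protein bridges APOBEC3G to viral RNA. That is plausible, and it limits me to claiming association rather than direct binding, but the difference between the RNAs remains.

With equal protein recovery, and assuming comparable inputs, I read this as a selective defect: the mutation impairs 7SL association roughly ten times more than viral RNA association, suggesting different binding requirements. Next I would confirm with DNase-treated and no-reverse-transcriptase samples, compare purified proteins binding each RNA, and measure the mutant's virion packaging and antiviral activity to see whether losing 7SL association matters.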